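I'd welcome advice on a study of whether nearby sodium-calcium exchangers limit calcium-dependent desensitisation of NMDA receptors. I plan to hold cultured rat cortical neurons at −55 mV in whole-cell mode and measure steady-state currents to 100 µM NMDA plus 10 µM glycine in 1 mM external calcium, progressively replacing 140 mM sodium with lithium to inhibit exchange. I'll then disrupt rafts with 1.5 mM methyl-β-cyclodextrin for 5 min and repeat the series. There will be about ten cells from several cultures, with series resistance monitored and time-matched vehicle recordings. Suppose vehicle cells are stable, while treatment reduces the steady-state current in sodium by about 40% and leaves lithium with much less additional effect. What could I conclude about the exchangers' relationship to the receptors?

I first ask what cyclodextrin does besides dispersing rafts. It removes cholesterol that supports NMDA receptor gating, which can lower open probability and increase desensitisation without involving exchangers. This treatment is mild, but a direct contribution to a 40% loss is credible, and vehicle recordings cannot reveal it.

Would that also explain the weaker lithium effect? Simply scaling down the current would preserve lithium's percentage inhibition, so a smaller percentage would be informative. However, less receptor activity also means less calcium entry, leaving less for exchangers to clear. Receptors already desensitised by another route may also have less room to respond. Direct suppression could therefore mimic both observations.

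Lithium has other actions too. It carries current through NMDA channels less well than sodium and disrupts other sodium-dependent transport. Its permeation effect should survive extraction, so that alone cannot explain the change, but I cannot assign all lithium inhibition to exchange.

I could conclude that the current and its lithium sensitivity are altered by cyclodextrin, consistent with functional coupling, but not that exchangers sit beside receptors or were separated from them. I would repeat the comparison in nominally calcium-free external solution with intracellular BAPTA. If suppression persists, a calcium-independent action is contributing. If it disappears, along with the treatment-sensitive part of lithium inhibition, calcium-dependent coupling becomes much more convincing. Cholesterol repletion and exchanger knockdown would then test the components, while proximity would need separate evidence.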